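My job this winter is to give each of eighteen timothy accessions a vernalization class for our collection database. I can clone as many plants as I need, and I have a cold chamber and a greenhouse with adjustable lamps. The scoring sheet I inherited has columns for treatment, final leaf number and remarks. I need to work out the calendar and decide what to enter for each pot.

The sheet has to change first. Most greenhouse timothy clones end with much the same leaf number whether chilled or not, even when cold almost halves the time to heading or is indispensable. Using that column, I would label responsive accessions unresponsive. I need heading date and tiller type.

1. I will clone vegetative plants of every accession, adding known northern and southern references.

2. I will chill sets for 2, 10, 12 and 15 weeks at 6/4 °C in 8 h days. The controls will wait at 20/15 °C in 12 h days.

3. Everything must reach long days together. The 15-week set therefore goes in at week 0, the 12-week set at week 3, the 10-week set at week 5 and the 2-week set at week 13.

4. At week 15, I will intermix all the pots at 20/15 °C under 16 h days. That length separates accessions best. At 12 h even chilled plants would not flower, and 20 h could disguise a need for cold.

5. For about 100 days I will log heading dates. Plants that never head get their own tally and stay out of the mean date.

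6. I will score main and side tillers as vegetative, elongating or generative. Unchilled northern plants often make stems without heads, and I must not count those as flowering.

7. I will repeat the whole trial. The same accession and treatment can go from no heads to heads on every main tiller between runs, possibly through differences in warmth and natural light.

8. Any accession that never heads gets a retest at 20 h, with the result applying to that day length only.

Then I will fill in the database, with the photoperiod beside every entry: cold-requiring if only chilled plants head, facultative if cold makes heading earlier or more complete, and unresponsive if unchilled plants match chilled ones in speed and completeness in both runs.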